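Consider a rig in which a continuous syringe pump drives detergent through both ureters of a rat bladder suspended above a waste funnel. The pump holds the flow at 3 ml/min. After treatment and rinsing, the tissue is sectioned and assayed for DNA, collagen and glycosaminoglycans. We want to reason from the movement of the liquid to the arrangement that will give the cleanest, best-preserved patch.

At steady flow Q through an outlet of resistance R, luminal pressure above ambient is P = QR. A narrow urethra makes R large, so the bladder inflates. For a thin sphere of radius r and thickness h, wall stress is Pr/(2h), which rises further as the organ expands and thins.

Inflation also increases luminal volume V. In a well-mixed lumen, the fraction of released DNA remaining after time t is exp(−Qt/V). A fuller bladder therefore clears debris more slowly, giving DNA longer to settle onto collagen.

At fixed Q, lowering R reduces both stress and clearance time. Hence, cut off the apex, let it discharge directly into the funnel, and widen the hole if the bladder swells.

This model is a proposed explanation, with pressure and redeposition still unmeasured. The practical penalty of filling is nevertheless large: about two to three times the residual DNA, a thinner wall, and loss of much of the collagen and glycosaminoglycan. Verify your rig by comparing its patches with native tissue.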